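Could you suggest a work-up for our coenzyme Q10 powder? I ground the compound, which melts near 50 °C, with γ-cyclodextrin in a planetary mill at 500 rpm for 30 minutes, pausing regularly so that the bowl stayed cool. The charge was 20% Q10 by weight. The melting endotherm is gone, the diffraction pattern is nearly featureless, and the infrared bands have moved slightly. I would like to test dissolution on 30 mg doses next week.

Before weighing any doses, find out how much intact Q10 the powder contains. Ball collisions create local heat and shear even in a cool bowl, and a fragile, low-melting compound can lose a third or more of its content. A depleted powder can give all three of your signals, so they prove neither survival nor inclusion. Evidence for losses that large is narrow, and Q10 may fare better, so check as follows.

1. Extract three portions of fresh powder, protected from light, and quantify Q10 by an HPLC method that separates it from its breakdown products. Run an unmilled blend alongside to confirm that the extraction works.
2. Divide intact Q10 mass by powder mass to get measured loading. Divide that by the nominal 0.20, correcting for moisture changes, to get recovery.
3. If recovery is low, extend the extraction and assay rinses of the bowl and balls. Q10 that is stuck or unextracted should not be counted as degraded.
4. Weigh each dose as 30 mg divided by measured loading. If the loading were 0.15, you would need 200 mg. The nominal 150 mg would then seem to stall at 75% release even if everything dissolved.
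5. If much is missing, change the process, since larger portions also carry more cyclodextrin and any degradation products. If you must mill, lower the speed and sample over time to see whether crystallinity vanishes before content drops.
6. Try spray-drying and freeze-drying, and compare their recoveries. Spray-drying can be gentle despite its hot inlet, probably because exposure lasts seconds and evaporation cools the droplets.
7. After dissolution, assay both the medium and the residue. Together they should account for the assayed dose.

If the first assay supports 20% loading, you can keep your process and weigh 150 mg per vessel.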